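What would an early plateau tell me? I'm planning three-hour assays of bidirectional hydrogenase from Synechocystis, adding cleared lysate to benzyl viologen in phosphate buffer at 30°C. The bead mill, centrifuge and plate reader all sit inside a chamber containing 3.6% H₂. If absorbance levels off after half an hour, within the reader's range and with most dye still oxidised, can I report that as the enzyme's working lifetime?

The usual suspect would be air exposure during transfers, but your samples never leave the chamber. Look instead at what goes into the well, which is a catalyst together with the whole soluble mixture it came from. Reactions often falter in such mixtures because other components interfere, however sound the catalyst. In sequencing work, the enzymes that open hairpin adapters cut poorly in a completed ligation and well after the DNA is purified, probably because an inhibitor is removed.

Your lysate is in the position of that ligation, with small inhibitors or traces of retained oxygen the probable offenders, though neither is proven. Extracts can also reoxidise the dye, so a flat line needn't mean dead enzyme. You would be reporting too short a lifetime, and attributing a property of the lysate to the protein.

The chamber alone may not preserve activity. Desalt the lysate in anoxic buffer, then bring it to 0.5 mg/mL protein with 2.5 mM freshly made reduced glutathione. Do both, because with desalting alone activity fades at around 100 minutes. With both, expect about double the untreated peak and continued reduction beyond two hours. Run untreated, desalted and fully treated portions together, and compare their rates at 120–150 minutes before saying anything about lifetime.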